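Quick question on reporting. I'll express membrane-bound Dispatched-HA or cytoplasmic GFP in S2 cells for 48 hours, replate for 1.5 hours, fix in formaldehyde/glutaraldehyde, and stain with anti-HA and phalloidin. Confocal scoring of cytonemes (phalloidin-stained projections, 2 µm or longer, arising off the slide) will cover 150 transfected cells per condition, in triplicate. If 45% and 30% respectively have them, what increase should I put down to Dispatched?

My first thought is whether the two conditions give me the same chance of seeing a cytoneme. Dispatched-HA sits in the membrane and could outline a very thin projection, whereas cytoplasmic GFP has little volume to fill there. If I were tracing projections by those labels, I could manufacture a difference. To explain this whole gap, I would have to miss a third of the positive GFP cells while finding all the positive Dispatched cells. But cytonemes are defined here by phalloidin, which is the same stain in both conditions, with the same length and position criteria. HA and GFP only tell me which cells are transfected. Provided I score in the phalloidin channel, there is little room for that bias.

I also wonder whether fixation or replating could distort the comparison, since these projections are fragile and need time to regrow. The glutaraldehyde helps preserve them, though, and both groups get the same fixative and the same 1.5 hours. Losses might lower both absolute percentages, but I see no reason for them to fall so heavily on the GFP cells as to create a gap this large. The GFP cells have also been through the same transfection and 48 hours of expression, so they are a reasonable baseline.

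I would therefore report that Dispatched-HA expression raised the proportion of transfected cells bearing cytonemes from 30% to 45%, an increase of 15 percentage points. That is 1.5-fold, or a 50% relative increase over the GFP control. I would lead with the percentage points, give the confidence interval from the three replicates, and describe the outcome as the fraction of cells with at least one cytoneme, since this scoring doesn't measure how many each cell makes.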